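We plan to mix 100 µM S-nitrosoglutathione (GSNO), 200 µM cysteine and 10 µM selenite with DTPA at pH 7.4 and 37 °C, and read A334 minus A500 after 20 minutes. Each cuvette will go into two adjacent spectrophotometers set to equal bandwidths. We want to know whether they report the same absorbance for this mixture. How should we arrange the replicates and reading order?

A single late reading of a reaction makes me pause, because products can absorb where the reactant does and be taken for it. Your mixture does produce them. GSNO is gone in about five minutes, and secondary products then lift the signal to a plateau, even after A500 is subtracted. Someone calculating decomposition could get about half when the answer is all, and would need the time-course minimum and spectra instead.

That error arises only when absorbance is translated into GSNO, though. You are asking whether two instruments agree about one cuvette, and both will see the same absorbers, whatever they are. The plateau is also established by about 13 minutes, so your timing is suitable.

Go ahead with ordinary paired readings. Start with six independent mixtures, read each promptly on both instruments, alternate which goes first, and report the mean absorbance difference with its confidence interval.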